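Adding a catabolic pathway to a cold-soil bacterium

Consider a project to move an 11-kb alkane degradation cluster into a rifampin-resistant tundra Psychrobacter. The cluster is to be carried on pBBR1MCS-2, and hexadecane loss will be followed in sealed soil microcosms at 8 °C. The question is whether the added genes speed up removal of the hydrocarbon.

Settle the backbone before assembling the cluster. Although pBBR1MCS-2 serves many Proteobacteria, it fails to establish in some Psychrobacter strains. The failures have not been studied systematically, and results depend on the laboratory: in strain D2 the plain vector works.

For an insert this large, a reasonable starting point is pPS-BR, which adds a replication region from the large native plasmid pP32BP2. It can carry roughly 13 kb, though that is known for just one insert, and it has no proven advantage over small-plasmid replicons. Obtain it if that is easy, but test the plain vector before building it yourself.

Mate each available empty vector into the tundra isolate on LB at 22 °C, and select with 20 µg/ml kanamycin and 50 µg/ml rifampin. Require clear no-donor and no-recipient controls and plasmid recovery from confirmed Psychrobacter.

Keep cultures under selection. Because that is difficult in soil and the stability of pPS-BR is unknown, measure retention by replica plating after antibiotic-free growth. Use pBBR1MCS-2 if it establishes, or pPS-BR if it alone does, and verify the intact cluster by restriction digest before inoculating the microcosms.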